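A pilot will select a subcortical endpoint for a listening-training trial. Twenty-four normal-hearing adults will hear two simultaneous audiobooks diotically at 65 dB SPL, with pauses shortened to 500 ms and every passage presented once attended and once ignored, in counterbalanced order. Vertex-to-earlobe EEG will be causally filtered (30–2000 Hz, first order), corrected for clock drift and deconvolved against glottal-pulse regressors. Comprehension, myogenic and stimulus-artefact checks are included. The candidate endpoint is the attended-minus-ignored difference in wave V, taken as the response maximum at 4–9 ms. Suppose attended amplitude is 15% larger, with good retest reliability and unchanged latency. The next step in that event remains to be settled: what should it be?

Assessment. The endpoint is useful only if the 15% difference arises in the brainstem, since training could readily alter cortical attention instead. Acoustic differences cannot reasonably explain it, because every passage serves in both roles with order counterbalanced. Diotic presentation gives little reason for lateralised ear-muscle activity, and the myogenic and stimulus-artefact checks cover the remaining obvious contaminants. Causal filtering prevents the filter itself from moving later cortical peaks backwards into the wave V window.

The regressor, however, is not a train of independent clicks. Glottal pulses occur in voiced stretches, so their density follows syllables and phrases, and shortening pauses leaves that structure intact. Cortex tracks the same structure, much more strongly for attended speech. Deconvolution corrects for the regressor's own autocorrelation, but not for responses to correlated features missing from the model, such as onsets and intensity changes. These can appear as a broad component extending through zero lag. A first-order 30 Hz high-pass attenuates this large, slow activity only gently.

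That matters because a maximum at 4–9 ms measures wave V plus whatever lies beneath it. Wave V is small enough that a slight attention-dependent offset could supply the whole 15%. Such an offset would leave latency unchanged and could be highly repeatable, so neither reassuring observation distinguishes it from true brainstem gain. The two explanations do predict different shapes. Gain should produce a sharp difference resembling wave V, whereas an offset should spread across neighbouring lags, possibly including negative ones.

The next step is therefore a reanalysis of the pilot recordings before any endpoint is adopted. The difference waveform will be examined from negative lags through the middle-latency range, and wave V remeasured from peak to following trough after a steeper causal high-pass near 150 Hz. Cortical contamination is a substantial risk, though unproven. The endpoint advances only if a sharply localised enhancement of similar proportion survives; if wave V remains clear while the difference disappears, it will be rejected as a subcortical measure.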